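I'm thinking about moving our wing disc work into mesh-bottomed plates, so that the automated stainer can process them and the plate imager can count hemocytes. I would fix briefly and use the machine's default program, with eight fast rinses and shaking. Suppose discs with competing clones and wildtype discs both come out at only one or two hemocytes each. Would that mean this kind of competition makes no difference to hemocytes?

I couldn't conclude that, since the imager sees only what the stainer leaves behind. Brief fixation with repeated vigorous washing leaves few hemocytes on either kind of disc, and force, fixation time and wash number may each play a part. Three or four gentle washes, by contrast, clear most from wildtype discs and leave more on competing ones. Dropping the rinses altogether would give me widely scattered counts and no measure of retention.

This doesn't come out the same in every lab, so I need my own comparison. Using a fluorescent reporter, I'll fix both genotypes together for 30 minutes at room temperature in PBS containing 4% paraformaldehyde and 0.05 M EGTA. I'll count after zero, four and ten gentle 10-minute washes in PBS with 0.1% Tween-20, and after four vigorous ones.

A gap lost only under vigorous washing would implicate force. No gap anywhere, with clones present, would mean the effect doesn't reproduce here. Otherwise I'll confirm the gap on new discs, lock one program, and report it as retention alongside unwashed counts.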